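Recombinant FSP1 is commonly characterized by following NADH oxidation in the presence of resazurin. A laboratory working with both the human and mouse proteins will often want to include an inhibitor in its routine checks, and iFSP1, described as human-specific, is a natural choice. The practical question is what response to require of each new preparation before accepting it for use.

Both proteins should be expected to respond at high doses. In this assay, iFSP1 inhibits purified human FSP1 with an IC50 of about 0.3 μM and purified mouse FSP1 with an IC50 of about 13 μM. Requiring the mouse enzyme to withstand 30 μM therefore rejects sound material. The compound's selectivity in cells at 10 μM does not carry over as complete resistance of the isolated protein, for reasons that remain unsettled.

Acceptance is based on a reference curve for each species. Verified enzyme is preincubated for 10 minutes with an inhibitor dilution series or 0.1% DMSO. NADH is added to 500 μM, and once absorbance at 340 nm is steady, 200 μM resazurin starts the reaction. Initial slopes are normalized to DMSO and fitted against log inhibitor concentration across three independent runs.

Each new preparation is tested in the same buffer and at the same enzyme concentration as its reference. Accept an active mouse preparation that follows the mouse curve, including its fall in activity at high doses.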